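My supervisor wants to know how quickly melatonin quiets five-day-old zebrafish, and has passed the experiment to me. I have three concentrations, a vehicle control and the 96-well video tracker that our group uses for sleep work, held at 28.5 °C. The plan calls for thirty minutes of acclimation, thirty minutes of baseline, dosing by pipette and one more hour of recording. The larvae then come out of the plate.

I will keep the plate open and handle every well alike, including giving the controls a matching dose of vehicle. Pipetting startles larvae, so this is what lets me separate the drug's effect from my own interference.

I did consider the optical adhesive film used for recordings lasting several days. In those runs, evaporation concentrates the medium by 1/(1 − f), where f is the fraction lost, and daily top-ups jolt it back. Sealing prevents that, at the price of excluding wells that trap bubbles. But my whole session takes two hours. Very little water will leave, and there will be nothing to replace. I also need to reach the wells halfway through, so the ordinary procedure is right.

1. I will prepare the doses with equal solvent concentrations and warm them to 28.5 °C.
2. I will put one larva in each well with the same volume of embryo medium, leaving room for the addition. I will scatter the four groups across the plate so that position cannot pass for a drug effect.
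3. During acclimation, I will confirm the temperature and adjust the movement threshold until detections agree with the video.
4. I will record the thirty-minute baseline with the box closed.
5. I will gently add equal volumes of drug or vehicle, rotating among groups and noting when each well is dosed.
6. I will record the final hour undisturbed, then inspect the fish and exclude any that were injured during handling or poorly tracked, using the same criteria for every group.
7. I will plot activity against time since dosing, and count still periods of a minute or longer as sleep.

The onset I report will be the time at which each treated group's change from baseline separates from that of the vehicle group.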